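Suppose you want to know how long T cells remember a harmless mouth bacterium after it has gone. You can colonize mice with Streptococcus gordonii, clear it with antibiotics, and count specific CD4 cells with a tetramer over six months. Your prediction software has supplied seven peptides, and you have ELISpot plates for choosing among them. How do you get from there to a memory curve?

Every point on that curve depends on the peptide you choose. Most of you would inject the bacterium and test the seven in wells. But imagine that one cell in 100,000 recognizes your best candidate. Half a million cells give you five spots, easily lost in background, and you throw it away.

So let the peptide do the expanding, and let the bacterium do the testing. Immunize one group per peptide, using LPS in incomplete Freund's adjuvant, and keep a group on adjuvant alone. Twelve days later, mix purified CD4 cells with irradiated naive splenocytes. Give some wells peptide, some whole killed bacteria, and some nothing. Count IFN-γ spots, subtract the unstimulated wells, and demand that both antigens beat the adjuvant group.

Why both? Peptide wells tell you that the immunization took. Bacterial wells tell you that presenting cells can carve that epitope out of the real organism.

The evidence here is narrow, just one species in one mouse strain, and passing candidates can still fail. Make two tetramers, and stain enriched cervical node cells from colonized and sham mice before starting your six-month clock.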